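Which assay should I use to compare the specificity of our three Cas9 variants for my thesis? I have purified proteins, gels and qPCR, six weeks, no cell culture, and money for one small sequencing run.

I'd measure cleavage of a pooled library of mismatched targets, which compares hundreds of substrates in one small run.

- Order the pool now, covering two or three guides with perfect targets, all single mismatches, selected doubles and PAM variants. Include PAM-less controls for normalisation, keeping to about 1,000 members.
- While waiting, measure each protein's active fraction and on-target rate on gels, so that a weak prep doesn't look more specific.
- In weeks three and four, digest 5 nM library with 50 nM active RNP at 37 °C. Sample in duplicate at 0, 1, 5, 30 and 180 minutes, quenching with EDTA and proteinase K.
- Amplify the uncut molecules with indexed primers and minimal cycles, then sequence with PhiX. Thirty samples at 300 reads per member need about nine million reads, so trim the library if necessary.

Fit depletion rates and compare off-target to on-target ratios, using gels with earlier time points for anything too fast to resolve. Book sequencing for week five to leave time for analysis.

CHANGE-seq on purchased genomic DNA is better if your thesis needs real genomic off-target sites, but is risky to establish in six weeks. If the pool is too slow or expensive, gel time courses on 10 to 15 mismatched targets still make a sound chapter.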